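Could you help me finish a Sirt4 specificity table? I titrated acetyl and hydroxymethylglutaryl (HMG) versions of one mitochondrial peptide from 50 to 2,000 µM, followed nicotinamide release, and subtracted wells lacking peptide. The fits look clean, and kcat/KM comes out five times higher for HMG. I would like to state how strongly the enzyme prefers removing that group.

Your fivefold preference may be nearer twofold. Even as a good substrate, HMG peptide triggers NAD⁺ hydrolysis without deacylation, which peptide-free wells miss. Expect roughly 40% of its nicotinamide signal to represent product, against essentially all for acetyl. That estimate is tentative, so calibrate both peptides.

1. Quantify deacylated peptide by LC-MS against standards, alongside nicotinamide from the same incubation.
2. Calculate f = product / blank-corrected nicotinamide.
3. Confirm that f holds across times and peptide concentrations.
4. Multiply each kcat/KM by its own f, then compare them.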